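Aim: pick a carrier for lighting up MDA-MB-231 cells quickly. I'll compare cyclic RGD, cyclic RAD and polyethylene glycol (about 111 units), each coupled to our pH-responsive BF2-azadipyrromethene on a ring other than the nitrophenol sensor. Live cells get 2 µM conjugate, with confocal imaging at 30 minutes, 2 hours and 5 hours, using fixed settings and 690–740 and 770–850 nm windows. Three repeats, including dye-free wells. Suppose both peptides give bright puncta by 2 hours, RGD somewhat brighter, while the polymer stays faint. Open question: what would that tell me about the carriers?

Let's separate how much dye reaches the cells from how brightly each molecule shines. Could the carriers change the spectra or pKa enough to fool us? All three share the same chromophore, and attachment is away from the nitrophenol sensor, so we'd expect modest shifts. We also collect both forms in broad windows, so a changed pH response would mostly move signal between channels. To make abundant polymer conjugate look faint in both, PEG would have to quench it severalfold. That is unlikely, since PEG generally reduces the aggregation that quenches these dyes. Membrane binding may enhance the peptides' brightness, so we shouldn't convert intensity directly into molecule counts, but that enhancement would still serve our aim.

Now, does bright RGD mean integrin targeting? RAD is our test, because it is chemically very similar but binds those integrins poorly. Since it also gives bright puncta, most of the rapid labelling probably doesn't need RGD recognition. A small peptide leaves the hydrophobic dye free to associate with membranes and enter by endocytosis. A hydrated PEG chain of about 5 kDa shields it, leaving mainly slower fluid-phase uptake. RGD's extra brightness fits an added integrin contribution, although we'd want excess free RGD to remove that advantage before claiming it.

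So we'd read the result as showing that the carrier controls how quickly cells label, with both small cyclic peptides supporting rapid uptake and PEG slowing it. We'd choose cyclic RGD for the brightest signal by 2 hours, with RAD a workable alternative, comparing background-subtracted signal per cell in each window. The polymer may build up by 5 hours but is the poor choice for speed, and these images alone wouldn't establish that RGD labels these cells selectively.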